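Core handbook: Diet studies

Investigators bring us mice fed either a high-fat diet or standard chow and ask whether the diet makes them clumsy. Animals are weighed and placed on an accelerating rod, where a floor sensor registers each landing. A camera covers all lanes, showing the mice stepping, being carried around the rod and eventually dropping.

Sensor times alone could brand a heavy mouse clumsy when it merely clings less well. Stopping at its first ride around could conceal that difference altogether.

1. Log the first full passive turn, continue to the fall or cutoff, and tally turns, so both phases are captured.
2. Split each trial at that turn, treating turn-free trials as all walking, to see where the diets diverge.
3. Compare each phase, because they mean different things. Briefer walking suggests incoordination. Comparable walking followed by fewer turns and earlier falls points toward holding ability or motivation.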